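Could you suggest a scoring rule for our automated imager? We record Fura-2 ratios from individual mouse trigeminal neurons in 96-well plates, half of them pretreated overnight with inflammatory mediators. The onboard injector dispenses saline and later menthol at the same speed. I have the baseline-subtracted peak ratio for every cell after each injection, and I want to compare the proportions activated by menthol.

Injection can mechanically activate sensitized neurons. Their saline signals would lift an ordinary control-based threshold past genuine menthol responses, so limit how far it can rise.

First choose a single cap, in your ratio units, between pooled untreated saline noise and clear menthol responses. This requires a gap between them. Score menthol in each well against min(saline mean + 3 SD, cap). Then score saline against the cap alone and report that proportion as mechanical sensitivity. Since your instrument differs from the one behind this rule, check that nearby caps give the same conclusion.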